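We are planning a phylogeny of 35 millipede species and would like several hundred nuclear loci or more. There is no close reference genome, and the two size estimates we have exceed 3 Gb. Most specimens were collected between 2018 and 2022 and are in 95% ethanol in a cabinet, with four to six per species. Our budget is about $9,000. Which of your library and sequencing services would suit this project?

I'm an AI assistant and don't offer lab services, but I would ask a provider to pilot transcriptomes from your specimens, with target capture as the fallback. Spiders stored for years in 95% ethanol at room temperature can yield thousands of shared genes without baits, probably because dehydration slows RNA breakdown. Millipedes are less certain, so test four, including the oldest.

Move the specimens into fresh ethanol at -20 °C now. Keeping vouchers and tissue for DNA, blot dry, grind over liquid nitrogen and extract with TRIzol plus glycogen. Judge Bioanalyzer traces by overall size distribution, since arthropod 28S breaks distort integrity scores. Request low-input amplified cDNA libraries and paired-end sequencing. If BUSCO recovery is good and quotes fit your budget, continue.

Otherwise, use capture with Illumina paired-end 150 bp sequencing, which tolerates fragmented DNA. Ask whether an existing myriapod bait set has worked in your group, or design baits for 500 to 1,000 single-copy loci from pilot or public transcriptomes. If none are suitable, sequence three or four freshly collected species spanning your tree.

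For 48 samples, allow roughly $2,000 to $3,500 for baits, $3,000 to $4,000 for libraries and capture, and $1,000 for 5 to 10 million read pairs each. That covers outgroups and repeats, but get quotes, since the RNA pilot and custom design could use up the margin.

Extract DNA from legs or muscle of two per species, avoiding gut and defensive glands, and submit the better one, ideally with at least 100 ng by Qubit. Check fragment sizes and pilot eight samples first.

Whole-genome sequencing at 10× would need over a terabase, making it attractive only with a very cheap quote and strong computing support. ddRAD is worthwhile only if the species are very closely related.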